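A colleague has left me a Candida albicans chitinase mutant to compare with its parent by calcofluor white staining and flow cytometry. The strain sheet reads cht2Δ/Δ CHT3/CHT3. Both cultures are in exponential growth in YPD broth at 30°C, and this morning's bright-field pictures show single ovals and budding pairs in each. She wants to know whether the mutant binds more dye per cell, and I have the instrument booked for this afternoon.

I should stain these broth cultures and keep the booking. I will wash both into PBS, match their concentrations, and give them the same amount of dye for the same time, with an unstained tube of each.

The words "chitinase mutant" did make me pause. A strain with no Cht3 fails to release its daughters in YPD broth, and the resulting chains look like unusually bright cells to a cytometer. Had that been my strain, I would have postponed and grown it and its parent on Winge agar at 30°C, for 24 hours and then 14 hours on a fresh plate, before harvesting directly.

But the deleted gene is CHT2. Both copies of CHT3 are present, and the pictures show that the daughters are coming away. An event therefore means the same thing in both samples, and two more days of preparation would gain me nothing.

I will apply the standard singlet gates, compare background-corrected medians, and record that these were exponential YPD cultures. Independent repeats can follow the same routine.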